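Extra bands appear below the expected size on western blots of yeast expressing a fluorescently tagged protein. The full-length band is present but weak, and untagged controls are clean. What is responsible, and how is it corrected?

The likeliest cause is proteolysis of the fusion, usually by vacuolar proteases released during lysis. The clean untagged control shows that the bands come from your construct, and the fluorescent protein resists digestion, so fragments containing it accumulate.

The quickest test is also the usual fix. Split a log-phase culture and compare your normal lysate with a TCA extract. Resuspend 2 to 5 OD units immediately in cold 20% TCA, bead-beat, pellet the precipitate and wash with cold acetone. Dissolve it in SDS sample buffer, adding Tris base if it turns yellow, and heat for five minutes at 95°C. For membrane proteins, use 37 to 50°C, since boiling can aggregate them and weaken the full-length band.

- If the full-length band strengthens and the fragments fade, the damage happened during extraction. Use TCA routinely. For native work, keep everything cold and fast, with fresh 1 mM PMSF and an inhibitor cocktail containing pepstatin A, or use a strain lacking PEP4 and PRB1.
- If a band near 27 kDa persists, the fusion is probably being degraded in the vacuole in living cells, leaving free tag. Vacuolar fluorescence and loss of the band after deleting PEP4 confirm this. Harvest earlier and reduce any overexpression, though this may simply be normal turnover.
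- If the tag is mCherry or a relative, boiling can break its backbone at the chromophore, giving a sharp extra band. Compare with a sample heated at 60°C for ten minutes.
- If distinct fragments survive these changes, suspect cleavage in the linker or a disordered region, or a downstream translation start with a C-terminal tag. Estimate the site from the fragment sizes, then change the linker, move the tag to the other end or try a different fluorescent protein.

If the fusion remains unstable, use a small epitope such as HA or FLAG for blotting. Before trusting any imaging, check that the fusion complements the deletion. Even a functional fusion can release fragments that fluoresce in the wrong place, which is probably why Sup35NM-mCherry often looks diffuse in cells containing prion aggregates. A western cannot show whether fragments fluoresce, so also run a native lysate in SDS buffer without heating and scan the gel for fluorescence.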